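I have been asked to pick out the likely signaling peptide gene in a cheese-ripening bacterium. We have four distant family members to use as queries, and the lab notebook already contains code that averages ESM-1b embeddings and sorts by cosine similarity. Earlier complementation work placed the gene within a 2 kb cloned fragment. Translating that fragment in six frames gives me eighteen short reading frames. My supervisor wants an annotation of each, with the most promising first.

Do I need to change the scoring? I know cosine can fail when a divergent peptide has to beat tens of thousands of reading frames to reach a shortlist. Unrelated sequences can fill the leading places for every query, perhaps because vector length is ignored. For that job I would use Manhattan or Euclidean distance on raw vectors and test it with known members, since the benefit has not been consistent across labs.

But I have eighteen candidates, and I am going to read them all. There is no genome-sized crowd and no cutoff for the real gene to fall below. I also won't be inferring absence, because the complementation has already located the gene. At worst, a poor score makes me reach the right sequence a little later in the afternoon.

I will run the notebook as it stands, computing q·x/(‖q‖‖x‖) for each of the four queries and sorting from high to low. Then I will check every candidate for a plausible leader, ribosome binding site and gene context, and hand over the annotated list.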